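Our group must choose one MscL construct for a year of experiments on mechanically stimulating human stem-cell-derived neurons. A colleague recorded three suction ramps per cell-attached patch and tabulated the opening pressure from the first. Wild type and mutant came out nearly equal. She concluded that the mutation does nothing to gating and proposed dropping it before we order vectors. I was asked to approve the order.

Nearly equal thresholds can arise because fresh patches often give flickering partial responses, probably governed by cytoskeletal resistance. The mutation's effect may show only after repeated suction, so we could be dropping the more sensitive channel. Hold the order and record about ten cycles per patch. Blindly identify the full responses, which are larger, cleaner and close sharply, and compare their thresholds alone, using one mean per cell. Evidence is limited, so confirm with excised patches. Keep the early thresholds separately, since they may better predict how undisturbed neurons respond.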